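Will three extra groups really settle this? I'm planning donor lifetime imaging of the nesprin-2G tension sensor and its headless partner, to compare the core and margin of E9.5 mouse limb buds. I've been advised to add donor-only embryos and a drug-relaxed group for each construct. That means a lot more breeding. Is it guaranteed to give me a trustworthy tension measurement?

It gives you relative tension, with no guarantee of a true zero. In mouse limb bud this sensor reads shorter than its headless control, against the usual order, yet shortens further on relaxation. The cause is unsettled, and if it is clustering, changes in clustering could mimic tension changes.

Run the groups together, using 5 µM Y-27632 or vehicle for 1 h in roller culture, with donor-only embryos defining zero FRET. Compare means, and confirm that the control localises like the sensor and is steady across regions. Expect only the sensor to respond, then report core versus margin within that sensor.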